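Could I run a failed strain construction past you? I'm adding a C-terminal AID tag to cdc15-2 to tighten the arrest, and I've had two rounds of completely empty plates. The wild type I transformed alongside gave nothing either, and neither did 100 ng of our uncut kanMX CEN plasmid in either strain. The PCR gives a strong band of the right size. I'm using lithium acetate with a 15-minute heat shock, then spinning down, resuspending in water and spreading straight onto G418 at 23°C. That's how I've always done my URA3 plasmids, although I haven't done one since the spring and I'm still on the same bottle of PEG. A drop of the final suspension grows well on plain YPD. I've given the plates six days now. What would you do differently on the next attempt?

I'd add a recovery step before the G418. Cells need time to make the resistance protein before the drug stops translation, whereas URA3 transformants can go straight onto selection. Your empty plasmid controls point to the procedure, and growth on YPD shows that cells are surviving it, so nothing yet suggests a problem with tagging cdc15-2.

After the heat shock, spin gently, remove the PEG and shake the cells in 2 to 3 ml of YPD for four hours at 23°C before plating on 200 µg/ml G418. You can also spread half on YPD overnight and replica plate onto G418 the next day. Allow four or five days for colonies.

The old PEG is the next suspect, because evaporation changes its concentration and can sharply reduce efficiency. Make fresh 50% PEG 3350, and use 240 µl with 36 µl of 1 M lithium acetate, 50 µl of boiled 2 mg/ml carrier DNA and 34 µl containing 1 to 5 µg of PCR product. Use about 100 million log-phase cells, and keep your 15 minutes at 42°C, which is sensible for a temperature-sensitive strain.

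Alongside, transform wild type with the kanMX plasmid, plating half immediately and half after recovery, and do a separate URA3 plasmid transformation. Colonies only after recovery confirm the diagnosis. If URA3 works but kanMX still fails, streak a known kanMX strain on your plates and remake them if it won't grow. If neither plasmid works, replace the carrier and lithium acetate too.

Once you have colonies, restreak the larger ones on G418, check both junctions by PCR, and confirm that they are still temperature sensitive and the tag is in frame. Should wild type tag successfully while cdc15-2 takes only the plasmid, tag a heterozygous diploid and dissect at 23°C to see whether the tagged mutant allele is viable.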